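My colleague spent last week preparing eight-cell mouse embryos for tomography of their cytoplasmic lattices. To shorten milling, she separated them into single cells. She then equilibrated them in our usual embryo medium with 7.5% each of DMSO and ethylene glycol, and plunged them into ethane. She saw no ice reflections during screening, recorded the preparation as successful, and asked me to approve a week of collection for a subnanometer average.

I would make new grids before booking that week. Separating the cells was sensible, but she kept a dose meant for an 80 µm embryo on cells about 35 µm wide. That is roughly three times what they need. The surplus weakens protein contrast and makes particles harder to align, and her screening could never have caught it, because overdosed cells vitrify perfectly well.

She should give the blastomeres 3 minutes in KSOM with 1.75% of each agent, followed by 3 minutes with 2.33% of each. The second bath is essential, since 1.75% leaves vitrification incomplete, whereas 2.33% is reliable for 6/8-cell blastomeres. She should keep the cells apart on the grid and aim to freeze within ten minutes of starting dissociation.

Our plunger may shift the threshold, so I would also have her freeze at slightly higher and lower doses and adopt the lowest that consistently vitrifies. The resolution gain from this change alone is not established. Her existing grids will let her compare contrast, provided she matches lamella thickness and defocus.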